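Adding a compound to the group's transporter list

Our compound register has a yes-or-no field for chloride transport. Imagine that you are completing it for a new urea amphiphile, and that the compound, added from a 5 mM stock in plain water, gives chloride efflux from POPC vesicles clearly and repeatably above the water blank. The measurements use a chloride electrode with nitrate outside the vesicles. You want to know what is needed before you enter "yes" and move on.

A clear positive from water answers this question, so only the routine review is needed.

Stock solvent matters when an aqueous stock gives a negative. Certain leucine and phenylalanine urea-carboxylate salts produce modest efflux in the POPC electrode assay from DMSO, but reportedly fail to do so from plain water. That is why we normally screen from DMSO and retest aqueous negatives. The picture is not uniform across labs, so compare solvents in your own assay when setting up a screen. This compound, however, already shows its activity, and no DMSO result would reverse the entry.

1. Confirm that the electrode calibration covers the readings. The conversion from voltage to chloride concentration is only dependable within that range.
2. Confirm that sample and blank used the same vesicle batch and addition volume. Background leakage varies between preparations, and the addition slightly dilutes the sample.
3. Calculate percentage efflux as 100 × (Ct − C0)/(Ctotal − C0). Here C0 is the starting chloride concentration, Ct is the concentration at 270 seconds, and Ctotal is the concentration after detergent lysis. This puts all runs on one scale.
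4. Subtract the water blank and record the mean and spread of the replicates. Later users need to see how far the signal stands above background.
5. Write down the dose, lipid and buffers, and give the stock as 5 mM in plain water. Anyone repeating the work will need to deliver the compound in the same way.
6. Attach the traces and limit the entry to chloride efflux under these conditions. Potency and mechanism are separate questions that this field does not ask.
7. Enter "yes" on the strength of the water-stock runs, and move to the next compound without a DMSO retest.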